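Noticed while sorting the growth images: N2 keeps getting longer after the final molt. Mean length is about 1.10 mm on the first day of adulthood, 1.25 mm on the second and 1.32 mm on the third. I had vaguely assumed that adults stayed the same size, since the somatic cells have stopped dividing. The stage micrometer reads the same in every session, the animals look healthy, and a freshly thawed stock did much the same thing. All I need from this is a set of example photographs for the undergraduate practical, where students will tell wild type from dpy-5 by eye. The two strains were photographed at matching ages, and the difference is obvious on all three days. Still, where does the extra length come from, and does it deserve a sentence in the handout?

The extra length comes from existing cells getting bigger, and your numbers are normal for N2. Somatic cell number is fixed in adults, but cell size isn't. Much of the growth is in the hypodermis, particularly the large hyp7 syncytium, whose nuclei keep copying their DNA without dividing. Feeding and DBL-1 (BMP) signaling promote this, and the adult cuticle expands without another molt. Growth slows over the first few days, which fits your gains of 0.15 mm and then 0.07 mm, so there is nothing to chase.

It deserves one sentence, because students might otherwise take any shorter worm for a mutant: "Worms keep growing as adults because their cells enlarge, so compare animals of the same age and look for the short, stout shape of dpy-5, since young wild-type worms are also short but are slender."

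For the examples, use the first-day pair at the same magnification and crop, with a scale bar and the age in the caption. The other two days can supply unlabeled practice images. If the students also get live plates, pick L4s of both strains the day before so that the animals match the photographs.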